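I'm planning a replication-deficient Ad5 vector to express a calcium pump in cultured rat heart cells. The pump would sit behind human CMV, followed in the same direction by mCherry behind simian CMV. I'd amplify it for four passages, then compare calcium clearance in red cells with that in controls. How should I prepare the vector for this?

Change the design first. In ChAd63 grown in HEK293 cells, this arrangement can lose its upstream gene almost completely within three passages, probably through promoter recombination despite only about 61% identity. Your Ad5 therefore risks giving red cells with no added pump.

Separate, titrated vectors won't guarantee both genes in each cell, so first try human CMV upstream and human EF1α downstream, with different polyadenylation signals. At passage four, digest purified viral DNA beside the parental plasmid to release the pump gene. Reject the stock if that fragment weakens and new bands appear.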